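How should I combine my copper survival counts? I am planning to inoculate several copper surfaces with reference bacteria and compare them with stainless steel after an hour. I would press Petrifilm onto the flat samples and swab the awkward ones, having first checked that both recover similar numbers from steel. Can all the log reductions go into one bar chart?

Your recovery check uses only steel, which is where this problem stays hidden. At high counts, the two methods nearly agree there. On copper carrying certain strains of Pseudomonas aeruginosa or Staphylococcus aureus, pressed Petrifilm gives higher counts than swabbing, commonly by hundreds of times. Your swabbed samples could look several logs better simply because they were swabbed.

A correction factor will not rescue the chart. Even on one product, the gap can widen from a few-fold to over ten thousand-fold in half an hour, and nobody knows which count is closer to the real number of survivors.

Pick a method that suits every sample and use it on the controls too. Calculate log10(steel count/copper count) at the same exposure time, label each value with its method, and enter zeros as below detection.

Since films will not fit your awkward pieces, swab everything for the main chart. Put any film results from extra flat samples in a separate chart, with their own film-sampled steel controls.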